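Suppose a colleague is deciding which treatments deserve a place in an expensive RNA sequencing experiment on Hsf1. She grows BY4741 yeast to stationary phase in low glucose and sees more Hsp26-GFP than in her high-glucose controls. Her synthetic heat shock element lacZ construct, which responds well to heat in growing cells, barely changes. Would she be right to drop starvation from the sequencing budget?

Dropping it would be premature. In this strain, starvation can raise Hsp26-GFP while lacZ responds poorly, and success with heat gives lacZ no veto. The evidence for that contrast is thin and labs' results differ, so she should check both reporters in three wild-type cultures at stationary phase. She needs matched mocks, two low glucose levels, and early and late samples, plus heated exponential controls.

If the rise repeats, she should keep starvation as a candidate. Before crediting Hsf1, she should start by measuring HSP26 mRNA and mutating that promoter's heat shock elements.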